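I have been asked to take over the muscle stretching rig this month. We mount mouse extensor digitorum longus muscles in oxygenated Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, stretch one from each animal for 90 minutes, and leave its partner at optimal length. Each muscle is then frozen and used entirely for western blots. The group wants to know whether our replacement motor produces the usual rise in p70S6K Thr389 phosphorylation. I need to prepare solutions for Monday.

Supplemented Krebs buffer is the usual bath, and its weakness is that stretch can activate mTOR in it without detectably raising protein synthesis. If I were measuring amino acid incorporation, I would use high-glucose DMEM, because a good blot could not vouch for the buffer.

But all this tissue goes to blots, and the question ends at phosphorylation. The buffer supports that response perfectly well. I will make our normal recipe, keep it gassed at 37 °C, and compare Thr389 phosphorylation between each stretched muscle and its resting partner.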